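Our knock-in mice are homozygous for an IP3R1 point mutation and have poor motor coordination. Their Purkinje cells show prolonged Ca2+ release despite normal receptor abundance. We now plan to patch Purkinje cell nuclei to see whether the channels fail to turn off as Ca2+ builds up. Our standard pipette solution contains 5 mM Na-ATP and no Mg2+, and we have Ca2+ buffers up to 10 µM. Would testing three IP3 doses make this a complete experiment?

Put that effort into two ATP levels first. Your solution contains about thirty times the receptor's EC50 for free ATP. Such an excess can make a poorly inhibited mutant close normally, and extra IP3 doses will not separate the genotypes.

1. Compare littermates using 100 µM Na-ATP, 1 µM IP3 and no Mg2+.
2. Cover 0.05, 0.2, 1, 10, 30, 100 and 300 µM free Ca2+. With less ATP the curve sits further right, so your present buffers could miss inhibition altogether. Replicate most heavily where control activity drops.
3. Use appropriate chelators, and calculate and measure free Ca2+ anew whenever ATP changes.
4. Repeat with your 5 mM solution, verify any difference at 10 µM IP3, and check that channels are silent without IP3.
5. Analyze activation and inhibition separately. Your hypothesis predicts similar activation but greater mutant open probability at high Ca2+.

This advice rests on limited evidence from one site in the human receptor. A difference that appears at 100 µM ATP and disappears at 5 mM would show that it carries over to your mice.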